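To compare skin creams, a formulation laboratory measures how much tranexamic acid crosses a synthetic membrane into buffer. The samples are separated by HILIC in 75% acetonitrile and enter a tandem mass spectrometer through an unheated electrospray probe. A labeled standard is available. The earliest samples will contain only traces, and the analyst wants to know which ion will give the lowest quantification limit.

Quantify on [M+ACN+H]⁺ if on-column scans show it dominating despite strong drying. The spray divides total signal T between protonated analyte P and acetonitrile adduct A. With R = P/A, it follows that P = TR/(1+R) and A = T/(1+R). More nebulizing gas or LC flow can drive R toward zero, so P can vanish even while T rises, and declustering may not restore it. Meanwhile A approaches T. Therefore monitor 199.3 → 95.1 at fixed settings, relative to the labeled standard's adduct. A severalfold lower limit is plausible, but evidence is limited, so verify it with spiked buffer.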